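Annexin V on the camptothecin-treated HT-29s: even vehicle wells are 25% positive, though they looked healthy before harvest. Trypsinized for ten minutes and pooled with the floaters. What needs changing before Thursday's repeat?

The harvest is my first suspect. Ten minutes of trypsin, plus the pipetting needed to break up HT-29 clumps, can damage membranes enough to give false positives. Rinse with calcium-free PBS, use Accutase at 37°C just until the cells release, pipette gently and spin at 300 g for five minutes. Keep pooling the floaters, since they include your real apoptotic cells.

Next come culture and staining conditions. Harvest at about 70% confluence, keep DMSO at or below 0.1%, and change the medium at dosing to remove cells that died after plating. Wash out any EDTA, stain for 15 minutes in binding buffer with 2.5 mM calcium, and read within an hour.

Also recheck the existing files for doublets, compensation and gate placement. A slight shift of the whole population suggests background staining, so titrate the annexin. A separate population positive for both annexin and viability dye suggests damaged or dead cells.

Before Thursday, compare your current harvest with Accutase and with four to five minutes of trypsin on untreated wells, running the floaters separately. Use whichever gives single cells with under about 10% positive. If all stay high, let the cells recover in complete medium for 30 minutes before staining, or image a caspase-3/7 dye directly in the plate.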